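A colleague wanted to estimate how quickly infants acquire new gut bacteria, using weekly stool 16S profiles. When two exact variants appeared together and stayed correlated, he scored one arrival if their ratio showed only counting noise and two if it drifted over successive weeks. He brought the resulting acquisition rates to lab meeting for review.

These rates could miss species that arrive and grow together, and double-count a species whose strains carry the same 16S variants in different proportions. Ratio behavior cannot distinguish these cases.

He should classify each pair and search both sequences against whole genomes of the assigned taxa and their relatives. Exact matches at two loci in one genome support one arrival for a tightly correlated pair, despite drift. Close matches to different taxa, with poor cross-matches, mean two, despite constancy. Similar sequences lacking a shared genome remain undecided, so he should calculate rates both ways.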